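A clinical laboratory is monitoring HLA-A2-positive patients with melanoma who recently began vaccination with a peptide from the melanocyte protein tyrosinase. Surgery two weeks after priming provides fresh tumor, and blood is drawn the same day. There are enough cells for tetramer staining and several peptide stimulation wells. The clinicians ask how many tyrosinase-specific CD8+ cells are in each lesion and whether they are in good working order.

**1. Why might IFN-γ producers divided by tetramer binders give false reassurance?**

Newly primed cells recognizing a self protein may stain poorly with tetramer inside a lesion, yet release some IFN-γ when given ample peptide. If staining failures outnumber cytokine failures, the quotient exceeds one even when every responder is weak.

**2. How should the laboratory count the cells?**

It should stain one unstimulated portion with tetramer and give another about 1 µg/mL peptide for five hours, with brefeldin A for the last four. Gates should retain CD3-low and CD8-low cells. It should report both net frequencies and the tetramer/IFN-γ ratio. A ratio under one in the lesion but around one in blood points to missed binders. This expectation rests on limited mouse evidence, so each patient's paired samples must test it. Both assays can overlook cells.

**3. Which measurements would expose poor function?**

Relative to blood, impaired responders may show fainter IFN-γ, less TNF-α and less surface CD107a. In a tenfold titration normalized to a saturating top dose, lower intermediate responses reveal reduced avidity. Blood may itself be somewhat impaired, which would understate the defect.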